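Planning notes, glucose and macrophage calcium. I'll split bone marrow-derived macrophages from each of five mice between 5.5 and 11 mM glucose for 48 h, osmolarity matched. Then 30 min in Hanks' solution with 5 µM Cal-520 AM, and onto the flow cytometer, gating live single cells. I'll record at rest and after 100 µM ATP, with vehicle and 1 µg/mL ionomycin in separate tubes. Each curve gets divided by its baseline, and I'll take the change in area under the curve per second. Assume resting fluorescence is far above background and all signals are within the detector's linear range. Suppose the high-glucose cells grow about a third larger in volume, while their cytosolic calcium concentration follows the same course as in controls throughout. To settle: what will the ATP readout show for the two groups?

My first thought is that Cal-520 is a single-wavelength dye and the cytometer collects light from the whole cell, so size matters to the raw signal. At equal dye concentration, a cell a third larger would be roughly a third brighter at the same calcium concentration. Could that pass for a stronger ATP response?

I can write the fluorescence as the amount of dye multiplied by a function of free calcium. The extra dye multiplies the resting and stimulated signals equally, so dividing each curve by its own baseline cancels it. If controls go from 100 to 300 units, larger cells go from about 133 to 400, and both rise threefold. The same holds if loading doesn't scale exactly with volume. Cancellation would fail with a substantial fixed background or detector saturation, but both are excluded here. Flow samples different cells at each moment, yet they come from the same population, so I only need the gate to include them consistently.

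I also wonder whether the larger cells might trap a different share of dye in organelles, adding resting fluorescence that doesn't respond to ATP. That wouldn't cancel, but the share would have to differ appreciably between groups, and a modest size increase gives me little reason to expect that after a 30-minute load. A marked difference in the normalized ionomycin responses would be a reason to look into it. Differences in calcium buffering or release can't alter my answer, since the free calcium time course is stipulated to be identical.

I therefore expect the two groups to show essentially the same ATP readout, with overlapping baseline-normalized curves and the same change in area under the curve per second. The high-glucose cells will probably be brighter in raw fluorescence, both at rest and after ATP, but that difference divides out.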